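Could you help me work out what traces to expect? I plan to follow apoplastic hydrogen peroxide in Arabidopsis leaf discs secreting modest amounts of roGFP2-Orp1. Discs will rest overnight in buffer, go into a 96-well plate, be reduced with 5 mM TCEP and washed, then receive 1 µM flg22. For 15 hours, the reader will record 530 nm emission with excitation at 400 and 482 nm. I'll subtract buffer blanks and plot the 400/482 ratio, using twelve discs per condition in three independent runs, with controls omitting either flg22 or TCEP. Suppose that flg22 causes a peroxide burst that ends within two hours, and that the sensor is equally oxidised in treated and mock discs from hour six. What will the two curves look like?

Both curves should rise from a low start, with flg22 rising sooner, but they probably won't merge at hour six. Expect the flg22 curve to stay above the mock plateau and perhaps keep climbing.

The early rise reflects reoxidation in the apoplast after TCEP removal, accelerated by the burst. Later, equal oxidation would give equal ratios if all the light came from the sensor. However, flg22 also induces phenolic compounds over hours, and some fluoresce into the green when excited near 400 nm, much more than at 482 nm. Your sensor is modestly expressed and dimmed by the acidic apoplast, so this could add substantially to the numerator and mimic sustained oxidation. Buffer blanks contain no leaf, and mock discs lack the induced fluorescence, so neither corrects it.

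Run sensor-free discs with and without flg22, handled identically, and subtract their matching signals from each channel at each time before taking the ratio. They will reveal the size of the artefact, and the corrected curves should converge from hour six.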